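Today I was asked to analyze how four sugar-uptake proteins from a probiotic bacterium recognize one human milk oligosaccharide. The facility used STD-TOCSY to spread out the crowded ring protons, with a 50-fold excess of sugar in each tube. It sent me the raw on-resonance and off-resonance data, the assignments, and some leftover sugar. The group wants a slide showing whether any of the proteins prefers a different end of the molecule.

My instinct is to integrate the difference spectra, but that could manufacture a change of preference. If one protein broadens a bound residue through exchange, its correlations will fade, especially during the TOCSY spin lock. Some other residue would then become my 100%.

So the leftover sugar goes into the magnet first, in the facility's buffer at the same temperature and field. I'll compare its TOCSY with each off-resonance TOCSY, looking at widths and heights for every residue, and request plain proton spectra without filtering. Lines that start out broad tell me nothing about binding.

For proteins that cause no marked selective broadening, I'll normalize (I_off − I_on)/I_off and compare numbers. For any that severely broaden particular protons, my slide will drop the numbers and show "broadened, probably involved" beside "clear STD." If those labels land on opposite ends, both ends probably participate. I'll write "no contact detected" only where sharp peaks lack STD.

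I can't convert broadening into distance or affinity, but I can test its origin by seeing whether a competing sugar restores the peaks.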